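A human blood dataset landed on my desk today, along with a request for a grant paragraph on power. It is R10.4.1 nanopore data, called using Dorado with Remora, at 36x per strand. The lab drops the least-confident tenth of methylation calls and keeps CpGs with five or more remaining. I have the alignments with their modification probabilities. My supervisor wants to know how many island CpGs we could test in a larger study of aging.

The key job is to count island sites that have enough calls before the filter and too few after it. I'll hold the threshold constant across the genome and extract total calls N and passing calls V, strand by strand. The number I need is count(N ≥ 5 and V < 5) over all island sites. Those with N < 5 get their own column. I'll repeat this by GC content and promoter class.

A Poisson shortcut would tell me that filtering costs under 1%, but I should expect nearer 10% in islands. Some positions seem to confuse the caller on almost every read, so asking for more depth may achieve little. That rough figure isn't established across samples or caller versions, which is another reason to count.

The power paragraph will use the actual distribution of V. I'll also see what changes without survivors whose (N − V)/N exceeds 0.10. Finally, the missing sites may be mostly unmethylated, pushing our averages upward. If matched bisulfite data exist, I'll look those sites up specifically.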